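Dear student,

Muscle researchers tend to assume that barium chloride destroys fibres and spares stem cells. In fact it kills many of those too, and a generous injection both reduces their numbers and delays division, making their activation seem slow.

Fluke researchers can be caught by prolonged, high-dose hydroxyurea. Division stays low days after washout, possibly because the stem cells are dead, so their genes fail a test that demands renewed expression. Each tool can disable what it was meant to probe.

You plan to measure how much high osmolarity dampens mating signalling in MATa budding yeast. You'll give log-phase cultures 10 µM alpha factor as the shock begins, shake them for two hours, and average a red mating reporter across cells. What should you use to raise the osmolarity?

You too are reading function after a heavy exposure, where casualties can masquerade as regulation. Your double stimulus is the injection or drug, and your yeast are the stem cells. Death halts reporter production, exaggerating suppression, but dead yeast can also glow red, so your average could err either way.

Choose KCl. Sorbitol sounds gentler, yet at 1 M with your pheromone dose it leaves about a third dead by two hours, versus about 6% for 0.75 M KCl. We don't know why. Mix culture 1:1 with normal-strength medium containing 1.5 M KCl and 20 µM alpha factor. Check single and combined treatments with 0.01% methylene blue, include reporter-free cells, and average only cells independently identified as alive.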